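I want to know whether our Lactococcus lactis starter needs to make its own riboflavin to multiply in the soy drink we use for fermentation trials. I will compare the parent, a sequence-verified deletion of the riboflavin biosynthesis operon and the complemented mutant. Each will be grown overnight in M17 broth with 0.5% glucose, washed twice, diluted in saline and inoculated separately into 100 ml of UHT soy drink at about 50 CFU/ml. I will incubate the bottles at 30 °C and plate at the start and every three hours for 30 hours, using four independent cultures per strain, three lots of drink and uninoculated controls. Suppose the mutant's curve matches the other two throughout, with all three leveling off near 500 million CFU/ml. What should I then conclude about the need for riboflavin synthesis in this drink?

Going from 50 to 500 million CFU/ml is a ten-million-fold increase, or about 23 doublings. That matters because M17 is rich in riboflavin, and washing won't remove the flavins already inside the cells. With a heavy inoculum, those stores could carry a mutant through much of the experiment. Here, even a hundredfold surplus would be spent in about seven doublings, leaving sixteen to account for. Broth carried over after two washes and such a large dilution is no better an explanation.

Could the plateau hide a requirement? Lactococci in soy drink may stop because of acid or a shortage of usable sugar, so equal final counts alone could conceal a slower mutant that catches up. But I will have counts every three hours, and the supposition is that they match throughout. A substantial lag or slowdown should show, although a disadvantage of a few percent could disappear into plating error.

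Residual synthesis is implausible with a verified deletion of the operon. Another organism supplying the vitamin is also unlikely in UHT drink, provided the uninoculated bottles stay clear, and the parent cannot feed the mutant because they are in separate bottles. Four cultures per strain and three lots make an odd culture or an unusually rich carton a poor explanation. The complemented strain has no defect to rescue, so its agreement is simply what I would expect.

That leaves the drink as the source. Soy contains riboflavin, some drinks are fortified with more, and L. lactis can import it through RibU. The cells still need flavins, so I would infer that uptake covers the demand. The parent may even be repressing its own operon under these conditions, though the curves cannot tell me that, and the answer does not depend on it.

I would conclude, with high confidence, that this starter does not need to make its own riboflavin to multiply to about 500 million CFU/ml in these lots of drink at 30 °C, and that losing the pathway has no detectable growth cost. The experiment can go ahead as designed.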